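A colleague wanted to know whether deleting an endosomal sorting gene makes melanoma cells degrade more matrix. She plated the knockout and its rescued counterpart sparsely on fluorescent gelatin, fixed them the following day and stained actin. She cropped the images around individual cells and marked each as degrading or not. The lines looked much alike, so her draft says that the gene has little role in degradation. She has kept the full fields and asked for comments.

Scoring cropped cells is customary, but it discards the region where a sorting defect may show most. Protease exported on vesicles can perforate distant gelatin, and that damage can rise severalfold while the share of degrading cells barely moves. Her conclusion is therefore premature.

She should return to the full fields, make filled actin masks and count blind on either side of the boundary. Alongside her existing score, she needs underlying spots per degrading cell and outside spots per unit of cell-free area. These must stay separate, since a pooled value understates whichever changes more. She also needs a no-cell blank and three independent experiments with matched density and timing.

If the knockout has more outside spots, she should next record both lines moving on that gelatin, every 10 minutes for 16 hours. A knockout that is no faster is unlikely to have simply covered more ground. Attributing the spots to secretion would still require finding a protease such as MT1-MMP in pelleted vesicles, depleting it and rescoring. Effect sizes are poorly established across lines, so she must measure her own.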